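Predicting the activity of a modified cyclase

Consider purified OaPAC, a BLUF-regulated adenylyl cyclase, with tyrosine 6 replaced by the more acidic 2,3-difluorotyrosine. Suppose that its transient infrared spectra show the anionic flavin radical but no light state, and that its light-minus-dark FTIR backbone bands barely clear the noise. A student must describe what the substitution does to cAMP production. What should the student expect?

Measure catalysis under continuous blue light and in darkness before describing any loss of function. Despite its spectra, this variant has near-wild-type catalytic efficiency under sustained light in vitro. Why the measurements disagree is unresolved, but the weak FTIR does not confirm inactivity.

Use 1 μM enzyme, couple pyrophosphate release to NADH oxidation, and follow absorbance at 340 nm. Include wild type and a no-enzyme blank. Vary ATP and fit the blank-corrected rates to v = kcat[E][ATP]/(KM + [ATP]). Turnover can fall by about half while a lower KM preserves efficiency, so give both constants. Give absolute dark rates as well, since there can be residual activity without light.

Also compare flavin absorption in darkness and under illumination, starting with about 500 μW at 455 nm for 20 s. Even a slight red shift hints at a working enzyme. The evidence for this clue is thin, and its size need not follow efficiency, so check it against the rates.

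If light raises the rate, the student should describe the variant as photoactive.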